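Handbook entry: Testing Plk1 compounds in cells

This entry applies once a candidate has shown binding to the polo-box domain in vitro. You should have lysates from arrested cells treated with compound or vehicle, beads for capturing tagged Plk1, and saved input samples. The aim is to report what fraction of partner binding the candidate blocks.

Partner bands arise when phosphorylated proteins dock on Plk1, so losing phosphate mimics competition.

1. Avoid scoring Cdk1-primed partners such as BubR1. Roughly half can disappear indirectly, probably through reduced Cdk1 activity, even under nocodazole and okadaic acid.
2. Measure phospho-PBIP1/CENP-U per unit bait, because Plk1 primes it. Apparent inhibition is 1 − compound/vehicle.
3. Confirm that input phospho-PBIP1 holds steady, since self-priming can also fail.
4. Include a binding-competent, compound-resistant bait, because its losses expose indirect effects.
5. Compare both partners yourself, as laboratories disagree about this behavior.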